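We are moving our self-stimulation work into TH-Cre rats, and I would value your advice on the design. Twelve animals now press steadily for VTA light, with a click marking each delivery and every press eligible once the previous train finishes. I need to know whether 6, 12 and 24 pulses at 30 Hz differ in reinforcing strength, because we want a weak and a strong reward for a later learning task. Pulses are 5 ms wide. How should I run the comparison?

The usual approach is to keep your current schedule and compare rates, but even a modest train may sustain near-maximal pressing when continuously available. Your three rewards could look equal because the rats cannot press faster. You need to find a gap that only the stronger trains can bridge.

1. Remove the click and let rates settle, since a cue can support pressing.
2. Begin with a 1 s lockout after train offset. Store presses during light and during lockout separately, with neither earning anything.
3. Assign one train to each session. Run lockouts of 0, 1, 3, 10 and 0 s for ten minutes apiece. Renewed pressing in the last block argues against tiredness.
4. Adjust from this pilot, which matters especially in rats. In mice, 1 s can separate trains and 3 s can suppress them all, yet gradually trained rats can work on 20 s intervals for trains lasting a second. Labs differ for untested reasons. Lengthen the wait stepwise if every train stays near baseline, and shorten it if all near extinction.
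5. Take presses from minutes five to ten, apply a square-root transform, and test the within-rat interaction between train and lockout. Rewards earned are capped by the schedule and tell you less.
6. Work out D = (pulses − 1)/frequency + pulse width, about 0.17, 0.37 and 0.77 s here. Roughly 300/(D + lockout) rewards fit in five minutes, so availability favors the short train. Check that a lead for longer trains remains without presses made during light.
7. Pilot random ratios of 5–10 alongside this. They can distinguish 50 Hz from 20 Hz in rats, though that concerns frequency and may not extend to duration. Avoid borrowing ratios from food work, since requirements easily met for pellets can extinguish pressing for light.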